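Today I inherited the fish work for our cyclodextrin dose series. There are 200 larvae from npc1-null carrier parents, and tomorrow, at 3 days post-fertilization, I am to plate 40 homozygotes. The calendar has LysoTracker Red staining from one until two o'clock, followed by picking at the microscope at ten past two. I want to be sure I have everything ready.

The ten-minute gap before picking is too short. Freshly stained mutants are barely brighter than siblings, and any siblings I plate could pass for cyclodextrin rescues. Mutants stand out by keeping their dye while the others lose it. I will rinse three times, leave the larvae in dye-free egg water for two hours, dark at 28.5°C, and rebook the microscope for ten past four. Once stained wild-type controls have faded, I will take the larvae whose olfactory placodes still shine. This interval is not widely tested, so I will genotype some picks.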